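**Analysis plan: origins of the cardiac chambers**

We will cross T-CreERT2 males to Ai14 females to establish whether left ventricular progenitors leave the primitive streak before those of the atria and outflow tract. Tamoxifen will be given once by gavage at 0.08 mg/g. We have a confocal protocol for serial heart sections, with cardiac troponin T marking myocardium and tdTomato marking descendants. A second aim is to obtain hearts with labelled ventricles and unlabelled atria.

Order will be inferred from which chamber loses label first as dosing is delayed. Coverage after an early dose would mislead, because the drug acts for at least 24 hours and T strengthens as the streak matures. Late mesoderm can therefore label about three times more completely than early mesoderm.

1. **Staging.** We will mate for two hours, call this E0, and stage parallel litters morphologically, since embryos of equal age vary widely.

2. **Driver strength.** Embryos from mid-streak to early-bud stages, collected at a fixed interval after dosing, will be stained together for the oestrogen receptor domain and imaged identically. Rising nuclear intensity will predict a bias towards later cells, although that link is correlative.

3. **Labelling window.** Nuclear Cre and PCR for the recombined allele will establish onset. Dosing at E5, before T appears, will give a lower bound on persistence. We expect sparse label and will not treat it as specific to early cells.

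4. **Primary analysis.** Separate litters will be dosed at E6 plus 8 hours, E7, E7 plus 7 hours and E7 plus 11 hours. At E12.5, each chamber's coverage will be calculated as labelled myocardial area divided by total myocardial area, and chambers will be compared within hearts. Ventricular progenitors will be judged earlier if their label disappears while atria and outflow tract retain theirs.

5. **Direct labelling.** For the second aim, we will induce Foxa2-CreERT2 at E6 plus 21 hours, because the atrial lineage lacks this driver. We expect roughly a tenth of the ventricle to label, some blank hearts, and label in outflow tract, endoderm and axial mesoderm. Atrial exclusion will be scored at E12.5, since the early heart tube cannot establish it.

6. **Limits.** Low coverage may reflect poor recombination and will not be read as a small contribution. The timings rest on limited evidence and will be adjusted against our staged litters.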